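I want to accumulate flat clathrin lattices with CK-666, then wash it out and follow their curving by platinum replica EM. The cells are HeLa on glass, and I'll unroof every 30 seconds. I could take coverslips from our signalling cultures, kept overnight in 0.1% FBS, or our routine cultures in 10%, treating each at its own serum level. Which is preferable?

Best answer: Your time course assumes that the machinery is stopped at time zero. Interventions often just turn things down, and the remainder carries on working. Mouse geneticists meet this when they delete a kidney transporter gene: existing protein lasts for weeks, so an early "knockout" still has much of it.

Your equivalent is Arp2/3 that keeps branching actin during treatment. Lattices could curve before washout, leaving you a smaller stockpile and a misleadingly weak recovery.

Use the 0.1% cultures, because lots of branched actin withstands CK-666 in 2–10% serum (the reason isn't established). Give them about 18 hours in low serum, then 200 µM drug for four hours in 0.1%. Take DMSO controls through the same media, including any return to 10% at washout, since starvation also shifts lattices toward flat. Unroof the time-zero samples quickly in ice-cold buffer, and score their micrographs for branched networks. Most treated lattices should lack them before you interpret the later points.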